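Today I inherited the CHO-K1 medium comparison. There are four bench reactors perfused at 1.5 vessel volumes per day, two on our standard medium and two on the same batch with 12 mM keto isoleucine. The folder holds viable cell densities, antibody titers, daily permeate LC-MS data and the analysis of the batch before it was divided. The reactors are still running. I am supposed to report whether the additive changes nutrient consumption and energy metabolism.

What actually enters these reactors? The batch analysis predates the addition, so it cannot tell me. Keto isoleucine can strip riboflavin from fresh medium, conceivably more than half of it around this concentration. I would be booking that as consumption. With less precursor for flavin cofactors, energy metabolism might shift too. The evidence is too sparse to supply a correction factor, and even a good titer would not show that the vitamin is intact.

1. My priority is riboflavin in both finished media, newly prepared and at the inlets now. I will spike in labeled riboflavin to separate real loss from ion suppression, and quantify the parent vitamin because its products may never show up. I will get pH, osmolality and keto isoleucine on the same samples.

2. I need to know how it changes with time. Cell-free aliquots will sit in the cold room, beside the feed pumps and under culture conditions, and I will base bag lifetimes on them.

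3. If the gap is bigger than assay noise, I will try covered bags and adding the keto acid immediately before use, or pumping it separately. Failing that, I can supplement riboflavin or make a matching low-riboflavin control. I cannot assume any of these works until I assay it.

4. For each reactor at steady state, I will take its own inlet minus its own permeate concentration, multiply by 1.5 per day, subtract the daily chemical loss per volume within the vessel, and divide by viable cell density.

5. Where riboflavin is short, I will restore it and see whether the metabolic response changes before I credit the additive.

I am less worried about thiamine. Adduct peaks can appear at 37 °C while the vitamin itself remains essentially undiminished. And if riboflavin turns out to match from preparation through use, I can leave the media alone and write the report.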